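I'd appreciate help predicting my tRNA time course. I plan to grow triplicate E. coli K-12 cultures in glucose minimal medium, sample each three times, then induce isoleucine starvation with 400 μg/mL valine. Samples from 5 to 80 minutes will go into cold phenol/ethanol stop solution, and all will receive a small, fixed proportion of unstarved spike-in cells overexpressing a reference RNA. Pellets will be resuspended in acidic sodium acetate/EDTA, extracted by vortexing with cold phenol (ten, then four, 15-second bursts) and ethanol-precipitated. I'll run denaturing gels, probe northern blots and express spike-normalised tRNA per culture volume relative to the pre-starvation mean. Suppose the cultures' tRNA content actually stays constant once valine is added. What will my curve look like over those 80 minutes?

My first thought is that constant tRNA per culture volume should give a line at 100%. Growth cannot dilute a per-volume measurement, and the spike-in corrects for precipitation, loading and transfer losses. But what I actually measure is tRNA released from the sample cells divided by reference RNA released from unstarved cells. The line is flat only if their relative extraction efficiency stays constant.

That makes me look at the cold phenol step. Fourteen 15-second bursts total just three and a half minutes of vortexing, without heat, detergent, lysozyme or beads. I would expect that to permeabilise cells and let small RNA leak out, without reliably breaking them all open. Recovery then depends on the envelope, and the cells are changing it. Valine blocks isoleucine synthesis, ppGpp rises within minutes, and phospholipid and peptidoglycan synthesis slow as the cells become more resistant to lysis. These changes develop over minutes to tens of minutes, well within your time course. The stop solution preserves whatever state the cells have reached, and the spike-in cells never undergo the change.

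How much would it take? As a rough illustration, if release falls from 80% in growing cells to 40% in starved cells, I would read a 50% loss with no degradation at all. Even a fall to 60% gives an apparent 25% loss. With incomplete extraction there is no reserve to absorb such shifts, and they would repeat in every culture.

I therefore expect your curve to fall, probably mostly in the first few tens of minutes, and then level off, with different tRNAs dropping together as though degraded. The depth needs measuring. Before the full experiment, I would split unstarved and starved samples between your method and hot phenol with SDS, and re-extract the cold phenol leftovers under hot conditions. Complete extraction should recover the missing tRNA and give a curve near 100%.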